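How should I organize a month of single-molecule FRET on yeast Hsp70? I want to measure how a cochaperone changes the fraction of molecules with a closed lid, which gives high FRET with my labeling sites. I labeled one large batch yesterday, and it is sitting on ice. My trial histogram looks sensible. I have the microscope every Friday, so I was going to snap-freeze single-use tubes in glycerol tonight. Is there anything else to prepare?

Best answer: Keep a working portion on ice in the dark, measure it as soon as you can, and freeze only backups. For later Fridays, label small batches shortly beforehand.

The reason comes from labeled EF-Tu, which sometimes acquires a population at efficiency 0.9–1 after thawing, even when flash-frozen in 25% glycerol. Anything similar in your sample would be counted as closed lids, and a change of tube could look like a cochaperone effect. That observation concerns one protein and dye pair, so you need to test whether it applies to Hsp70.

Record several never-frozen histograms with ATP, which favors the open lid and makes spurious high FRET easiest to see. Select doubly labeled molecules and note the fraction above 0.9. Repeat this control at each session and on every thawed tube, since one good tube cannot vouch for another. Relabel if the increase exceeds the scatter among fresh replicates. Don't just delete the high bursts, because some are real closed molecules. If thawed samples repeatedly match fresh ones, freezing is reasonable for your protein.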